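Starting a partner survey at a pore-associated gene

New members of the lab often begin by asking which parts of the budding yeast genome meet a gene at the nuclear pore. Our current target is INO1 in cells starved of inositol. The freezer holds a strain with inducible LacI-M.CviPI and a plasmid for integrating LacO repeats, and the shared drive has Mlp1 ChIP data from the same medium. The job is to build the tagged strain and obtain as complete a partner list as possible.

Integrate the array about 7–9 kb from the nearest Mlp1 peak. Placing it right at the attachment site seems more direct, but within about 3 kb you should expect several-fold to over tenfold fewer distant contacts.

1. Measure from every candidate insertion to the closest peak on each side. Moving away from one anchor can bring you up against another.
2. Pick the offset site for this survey. A longer tether probably lets the enzyme visit more DNA, and stable methylation records those visits. Avoid going much farther, because partners increasingly fall outside pore sites. Add a 2–3 kb strain only to single out the closest partners.
3. Use 256 repeats and induce weakly for about two hours. Titrate the inducer for the best local methylation relative to an enzyme-only strain, because free enzyme produces background.
4. Immunoprecipitate methylated DNA, sequence it, and tally reads by nucleosome-depleted region. Fixed bins blur the signal with protected DNA.
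5. Call gains over the control at log2 fold change above 0.7 and adjusted P below 0.05. Score those beyond 30 kb or on other chromosomes as long-distance, to separate them from neighborhood marking.
6. Record the anchor distance with every count, and compare only similarly spaced strains. If a close array finds little, move it past 6 kb before calling the gene isolated. Strong local signal cannot vouch for long-range reach.
7. Compare the Mlp1-bound fraction of partners with that of all nucleosome-depleted regions, then repeat the mapping with MLP1 and MLP2 both deleted. Pore-dependent contacts should disappear while local ones remain.
8. Confirm chosen pairs by targeted 3C, because 4C, Hi-C and Micro-C usually miss them.

The spacing is a working choice based on sparse evidence, and the mobility explanation is inferred. Try a second insertion to check for context effects. Do not assume the rule covers other anchors, array lengths, organisms or ligation assays.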